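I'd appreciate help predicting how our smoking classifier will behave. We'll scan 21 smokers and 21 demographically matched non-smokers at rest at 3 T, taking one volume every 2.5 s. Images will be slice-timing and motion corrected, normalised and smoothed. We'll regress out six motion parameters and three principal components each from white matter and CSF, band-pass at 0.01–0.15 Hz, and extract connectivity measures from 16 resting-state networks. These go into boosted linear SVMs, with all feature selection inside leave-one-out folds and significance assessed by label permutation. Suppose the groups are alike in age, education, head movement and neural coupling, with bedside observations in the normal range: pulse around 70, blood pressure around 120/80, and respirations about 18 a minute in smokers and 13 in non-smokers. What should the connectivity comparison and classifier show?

Suppose the classifier separates the groups with a convincing permutation p-value, although neural coupling is identical. Nested feature selection prevents leakage, and matching covers demographics and movement, but neither can identify the source of a real signal difference. Working backwards leads to the sampling rate.

One volume every 2.5 s samples at 0.4 Hz, so anything above 0.2 Hz folds to a lower frequency before filtering. Smokers breathing 18 times a minute, or 0.30 Hz, produce an alias at 0.10 Hz, inside the passband. Non-smokers breathing 13 times a minute, or 0.217 Hz, produce one at 0.183 Hz, outside it. The filter therefore keeps the main respiratory fluctuation in smokers and largely removes it in non-smokers. Individual variation will blur this split, but rates from 15 to about 23 a minute all land in the band. Heartbeat also aliases, to roughly 0.03 Hz, but similar pulse rates give it little power to separate the groups.

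The remaining question is whether nuisance regression removes enough. Motion parameters and tissue components will capture some respiration, but breathing shifts the magnetic field with effects that vary by location and slice timing, so a residue is likely. It need not be large, because a multivariate classifier can combine small, consistent changes across many connections.

The likeliest result is therefore spurious connectivity differences and above-chance classification driven by breathing, although the accuracy cannot be predicted. Record respiration and pulse, apply slice-wise correction such as RETROICOR before slice-timing correction, and model respiratory volume. If possible, shorten the repetition time to below about 1 s. Then test whether classification survives correction and matching for breathing rate. A 0.08 Hz cutoff is a useful check, but still admits smokers breathing faster than about 19 a minute.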